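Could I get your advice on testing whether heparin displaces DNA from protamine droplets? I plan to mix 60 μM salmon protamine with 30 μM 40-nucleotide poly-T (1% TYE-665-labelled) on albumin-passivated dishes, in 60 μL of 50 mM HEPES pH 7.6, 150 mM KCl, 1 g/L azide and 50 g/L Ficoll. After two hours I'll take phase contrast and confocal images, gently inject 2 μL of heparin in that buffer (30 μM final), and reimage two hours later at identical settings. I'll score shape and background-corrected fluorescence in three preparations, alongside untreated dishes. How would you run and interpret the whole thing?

I'd run it essentially as planned, and I'd expect heparin to displace the DNA. Heparin has a much higher charge density than single-stranded DNA, so it should compete well for protamine. Assuming ordinary unfractionated heparin, 30 μM supplies roughly 2 to 3 mM negative charge, against about 1.2 mM each from the DNA and the protamine's arginines.

Could the injection alone dim or deform the droplets? Adding 2 μL to 60 μL dilutes the polymers by only about 3%, salt and Ficoll stay constant, and nudged droplets have two hours to round up again. That couldn't mimic substantial DNA loss.

I'd image several fields per dish at the same height, avoid saturation, and compare before-and-after changes with untreated dishes, treating each preparation as one replicate. If bodies persist in phase contrast but lose fluorescence while the surrounding solution brightens, DNA has been displaced. Irregular shapes would suggest a more solid protamine–heparin material. If droplets disappear, DNA has been released, with excess heparin probably forming soluble complexes. Unchanged bright droplets would mean little displacement within two hours.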